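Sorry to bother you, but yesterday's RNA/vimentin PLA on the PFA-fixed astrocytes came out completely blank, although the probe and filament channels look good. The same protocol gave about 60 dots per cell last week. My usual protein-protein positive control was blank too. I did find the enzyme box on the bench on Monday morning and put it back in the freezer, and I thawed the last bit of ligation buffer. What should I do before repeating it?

The likeliest cause is dead ligase or polymerase from the box being left out, with the old ligation buffer second, since its ATP degrades with repeated thawing. Your blank protein-protein control and good probe and filament channels point to the shared detection steps, so leave the cell preparation alone.

Replace both enzymes and the ligation buffer, or borrow some that worked recently. Before using more astrocytes, run just your positive control with the new reagents, which takes about a day. If you want to know what to discard, add one coverslip with old enzymes and new buffer, and another with the reverse. Thaw the buffer completely, vortex until any precipitate dissolves, and add the enzymes just before use.

If fresh reagents also give nothing, image last week's slide to check the microscope settings. Then confirm that both PLUS and MINUS probes went in, and try fresh amplification buffer and wash buffers, making sure wash A is used before ligation and amplification.

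Yesterday's coverslips may be rescuable by repeating ligation and amplification if they unmount easily, but use fresh ones for counts you will compare with last week's. Split the new buffer into single-use aliquots, keep the enzymes in a freezer block, and tell anyone sharing the box that it was left out.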